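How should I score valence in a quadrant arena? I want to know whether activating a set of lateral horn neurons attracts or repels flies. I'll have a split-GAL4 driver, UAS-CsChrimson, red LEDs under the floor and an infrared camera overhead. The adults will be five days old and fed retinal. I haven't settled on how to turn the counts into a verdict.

Best answer: Notice that your dark quadrants take away two things at once, the activation and the light that supplies it. Whenever you remove an entire ingredient, its incidental effects get mistaken for the function you care about. Biochemists meet this when a reaction needs a ubiquitin-carrying protein, yet inexplicably runs with a version that can't carry anything. Simply leaving that protein out makes it look active.

For you, any liking for the light would be attributed to the neurons. Flies with enhancerless, "empty" split-GAL4 drivers can indeed favour red light, although the evidence is narrow and the cause unknown. That would make neutral neurons seem attractive and mildly aversive ones seem inert.

So don't treat zero as neutral. Cross a stock with both empty hemidrivers, ideally at your driver's insertion sites, to the same CsChrimson stock. Empty conventional GAL4 won't do, since it can lack the attraction. Interleave the genotypes with identical rearing, retinal and lighting. Score each group as (lit − dark)/total, averaged over swapped quadrants, and test experimental minus control. A reliably negative difference means relative avoidance, even if your flies split exactly evenly.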